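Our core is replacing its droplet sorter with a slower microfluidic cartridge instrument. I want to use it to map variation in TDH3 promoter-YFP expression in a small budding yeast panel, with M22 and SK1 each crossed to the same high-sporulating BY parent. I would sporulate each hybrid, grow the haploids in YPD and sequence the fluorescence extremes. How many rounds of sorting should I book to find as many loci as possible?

Put the time into crossing first. In these crosses, three meioses uncover considerably more loci than one, a gap that two additional sorts don't close. Any sorter selects whole blocks of linked alleles, and it takes recombination to shorten them. Sporulate, intermate the spores without selection, and repeat to three meioses.

Labs' results vary, so process one-meiosis cells identically. Expect clearly fewer peaks from them at a matched false discovery rate, and keep the longer scheme if so. Book one sort for each population now, adding repeats as time allows.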